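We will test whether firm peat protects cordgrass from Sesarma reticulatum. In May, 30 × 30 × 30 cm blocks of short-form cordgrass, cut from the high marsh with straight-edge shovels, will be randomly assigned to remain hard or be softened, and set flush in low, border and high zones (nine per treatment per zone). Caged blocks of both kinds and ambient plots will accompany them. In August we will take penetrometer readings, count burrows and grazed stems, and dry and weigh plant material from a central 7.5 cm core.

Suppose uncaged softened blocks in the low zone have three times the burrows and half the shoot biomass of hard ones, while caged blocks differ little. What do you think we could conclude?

A cordgrass plant in one of these blocks has its outer roots and rhizomes cut, drains during transfer, and then meets longer flooding in the low zone. That could reduce growth, and cut edges could give crabs an easier entrance. However, hard and soft blocks undergo the same move, and the sampled core lies about 11 cm from the nearest edge. Transplant damage would have to fall very unevenly to halve biomass in one randomly assigned group. Ambient plots provide a reference, and the August penetrometer readings will show whether hard blocks stayed hard.

Softening could itself injure roots or alter drainage, leaving a weaker plant regardless of crabs. But a softened plant inside a cage experiences the same injury. Damage sufficient to halve growth would therefore appear between the caged treatments, and these differ little.

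For a crab arriving at an uncaged block, softer peat means easier excavation, shelter beside its food and better access to roots and rhizomes. Three times as many burrows, together with a biomass deficit that appears only where crabs have access, fits that sequence.

The reasonable conclusion is that firm peat protects cordgrass in the low zone by limiting Sesarma burrowing and the associated grazing. More grazed stems in softened blocks and a persisting hardness difference would reinforce that reading. The result applies to transplanted short-form cordgrass over one growing season, with the border and high zones judged from their own comparisons.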